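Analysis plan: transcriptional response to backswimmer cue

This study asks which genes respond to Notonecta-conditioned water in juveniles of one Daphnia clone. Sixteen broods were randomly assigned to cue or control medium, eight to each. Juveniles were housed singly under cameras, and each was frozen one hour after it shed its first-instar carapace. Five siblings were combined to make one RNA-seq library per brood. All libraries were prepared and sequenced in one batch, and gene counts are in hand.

Daphnia of equal age and instar can differ in molt phase, sometimes enough to overshadow a predator response. The difficulty arises when broods are collected by age, especially late in an instar, where one treatment may have fallen behind the other. Such samples need staging with kkv and nvd1 and comparison within sub-stages.

Here, every animal was collected one hour after its own observed molt. Both groups are therefore at the same postmolt point, however long they took to reach it. We will use the standard two-group analysis, with no sub-stage exclusions and no phase covariate.

The brood will be the unit of replication. We will filter out genes with very low counts, normalize for library size, and inspect a principal component plot for failed or mislabeled libraries. We will then fit a negative binomial model to each gene and compare `~ treatment` with `~ 1` by likelihood-ratio test. Genes passing a Benjamini-Hochberg false discovery rate of 5% will be reported, with log2 fold changes, as responding to cue early in the second instar.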